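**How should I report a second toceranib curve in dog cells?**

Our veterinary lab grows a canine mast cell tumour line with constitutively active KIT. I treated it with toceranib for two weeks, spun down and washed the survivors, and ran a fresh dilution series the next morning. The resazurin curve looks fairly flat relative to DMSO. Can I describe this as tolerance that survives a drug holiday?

**Best answer:** Not yet, because KIT may never have had a holiday. If it stayed inhibited in your DMSO wells, extra toceranib would change little, flattening the curve. I don't know whether that happens in your line, so repeat your washes and blot phospho-KIT over total KIT on days 0, 1, 3, 7 and 15, plus readout day. Include untreated cells and cells left on drug. Rechallenge as soon as the ratio returns to about the untreated level, since tolerance can fade with further waiting. Until then, state that KIT may have remained suppressed.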